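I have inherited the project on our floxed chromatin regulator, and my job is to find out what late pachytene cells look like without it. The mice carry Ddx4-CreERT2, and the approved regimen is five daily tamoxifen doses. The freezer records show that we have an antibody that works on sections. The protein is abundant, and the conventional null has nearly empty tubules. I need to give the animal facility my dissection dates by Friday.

My instinct is to allow a month for spermatogonial divisions to dilute the protein. But abundance does not guarantee stability, and spermatocytes might clear it in days. Those empty tubules also worry me. If deficient cells die and nothing deficient moves up behind them, a month's wait leaves me studying escapers.

I will book a pilot for days 0, 2 and 4 after the final dose, adding days 6 and 8 if the colony allows. Controls get tamoxifen too.

I need absolute numbers, because a fading band on a testis blot could simply mean missing cells. I will stage sections with peanut agglutinin, identify my targets with SYCP3 and H1t, and co-stain for the regulator. My yield is late pachytene cells per tubule times the fraction lacking it.

The main cohort gets the first day on which most targets are negative and counts are roughly normal. I must resist holding out for perfect depletion. I will pencil in day 2, though that guess comes from a different gene, and move later if counts hold while staining keeps fading.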